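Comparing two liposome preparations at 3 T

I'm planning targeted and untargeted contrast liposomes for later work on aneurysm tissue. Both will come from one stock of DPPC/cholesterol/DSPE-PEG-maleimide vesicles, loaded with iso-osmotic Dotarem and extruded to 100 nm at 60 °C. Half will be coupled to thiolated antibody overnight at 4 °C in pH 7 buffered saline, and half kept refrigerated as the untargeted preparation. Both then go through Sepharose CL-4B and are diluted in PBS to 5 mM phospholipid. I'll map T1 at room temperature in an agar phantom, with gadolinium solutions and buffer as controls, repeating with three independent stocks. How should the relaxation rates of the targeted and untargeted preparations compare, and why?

Your relaxation rate will depend on how much gadolinium is trapped and how quickly water crosses the bilayer to reach it. DPPC/cholesterol is fairly tight at room temperature, so exchange will probably limit relaxivity. A difference between the halves therefore needs a change in payload, vesicle size or membrane permeability.

One possibility is that coupling causes leakage. The column would remove escaped Dotarem, leaving less gadolinium at the same 5 mM phospholipid. But a 10% loss of enhancement would need roughly 10% or more of the payload to escape from that half alone. Gadoterate is charged and very hydrophilic, both halves stay cold, and neutral saline imposes little osmotic stress. The only hot step precedes the split, so appreciable differential leakage is unlikely.

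The antibody might also alter water access or tumbling. However, it sits on the ends of PEG chains and leaves the bilayer, the main barrier to water, essentially unchanged. The chelate still tumbles freely inside, so it gains nothing from the added mass. Even modest antibody crosslinking should barely affect T1 unless the vesicles fuse or settle.

You should see essentially the same R1 for targeted and untargeted preparations within each stock, because they share their contents and membrane and are matched for lipid. Both should relax faster than buffer, and probably more slowly than free Dotarem at the same total gadolinium concentration. Any targeting advantage would appear later, through binding and retention in tissue, which your agar phantom does not provide.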